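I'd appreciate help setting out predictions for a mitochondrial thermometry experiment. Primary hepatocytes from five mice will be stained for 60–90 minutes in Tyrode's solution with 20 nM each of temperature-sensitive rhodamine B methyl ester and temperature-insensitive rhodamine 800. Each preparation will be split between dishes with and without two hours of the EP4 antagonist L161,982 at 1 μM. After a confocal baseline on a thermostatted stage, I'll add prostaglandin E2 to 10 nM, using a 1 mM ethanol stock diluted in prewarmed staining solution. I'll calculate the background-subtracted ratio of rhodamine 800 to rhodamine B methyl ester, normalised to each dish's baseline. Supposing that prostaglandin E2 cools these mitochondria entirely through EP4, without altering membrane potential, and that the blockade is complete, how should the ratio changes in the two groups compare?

I'll picture myself as one of these hepatocytes. For an hour or more I sit in Tyrode's solution while two cationic dyes accumulate in my mitochondria. I can pump some dye out and metabolise some, so I wonder whether I am settled when imaging begins. The long loading period should bring me near a steady state, and 20 nM is a light dose. Because the addition is made in prewarmed staining solution, I experience neither dye withdrawal nor an appreciable temperature step. Any drift would have to approach a few percent over the recording to compete with a response, and it would be visible in my baseline.

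Then the prostaglandin arrives with its ethanol, which I am well equipped to oxidise. Could that change my heat production or dye signal? Going from 1 mM to 10 nM is a 100,000-fold dilution, leaving 0.001% ethanol, or roughly 0.17 mM. That might nudge my redox state, but it is far too little to disturb membranes or dye fluorescence directly, and an appreciable thermal effect is unlikely. My neighbour in the antagonist dish receives the same amount, so ethanol alone cannot explain a difference between us.

If my EP4 receptors are free, I respond and my mitochondria cool. Rhodamine B methyl ester becomes brighter, while rhodamine 800 stays about the same because my membrane potential has not changed. If I have spent two hours with L161,982 and it remains present, I do not respond. Any steady offset from that pretreatment is removed by baseline normalisation.

I therefore expect the normalised ratio to fall below 1 in dishes without antagonist, by roughly 2–3% per degree of cooling, and to stay near 1 in blocked dishes. The within-mouse difference between those changes should represent the EP4-dependent cooling.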